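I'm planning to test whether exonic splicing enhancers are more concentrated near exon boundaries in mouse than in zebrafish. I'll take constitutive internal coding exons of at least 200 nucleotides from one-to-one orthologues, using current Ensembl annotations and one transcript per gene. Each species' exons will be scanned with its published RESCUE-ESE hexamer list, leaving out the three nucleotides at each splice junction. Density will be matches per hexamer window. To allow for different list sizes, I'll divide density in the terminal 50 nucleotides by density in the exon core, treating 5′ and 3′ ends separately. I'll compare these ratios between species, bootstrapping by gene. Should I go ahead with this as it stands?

I want a difference between the two ratios to reflect where enhancers lie in each species. Using one-to-one orthologues limits differences in gene content, and bootstrapping by gene handles dependence among exons. Trimming the junctions removes most of the splice-site consensus. The 200-nucleotide minimum leaves a core of roughly 100 nucleotides or more, although it restricts my conclusion to unusually long exons. Zebrafish annotation may miss more alternative splicing, but I would expect that to affect a minority of these exons.

The harder issue is that I change the hexamer list whenever I change species. Dividing by core density cancels a uniform difference in match rate, so it deals with list size. It does not cancel a difference in which motifs the lists contain. Hexamers have different positional profiles, and base composition itself changes between exon ends and cores. A list richer in purine-rich or A-rich motifs could give a different ratio from another list on exactly the same exons.

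Nor are these lists independent, complete inventories of enhancers. RESCUE-ESE selects hexamers for enrichment in exons over introns and in exons with weak over strong splice sites. Each list therefore reflects its own genome's intron composition, available annotation and statistical power. Some differences between the lists may be biological, but my design cannot separate those from differences in discovery. The bootstrap would hold both lists fixed and could put a tight interval around an artefact.

As it stands, I run a real risk of reporting a list difference as a species difference, so I would change the comparison. I would scan both species with the shared hexamers as the primary analysis, then apply each complete list to both species. I would claim stronger boundary concentration in mouse only if the direction holds across those comparisons, and treat a reversal between lists as leaving the question unresolved.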